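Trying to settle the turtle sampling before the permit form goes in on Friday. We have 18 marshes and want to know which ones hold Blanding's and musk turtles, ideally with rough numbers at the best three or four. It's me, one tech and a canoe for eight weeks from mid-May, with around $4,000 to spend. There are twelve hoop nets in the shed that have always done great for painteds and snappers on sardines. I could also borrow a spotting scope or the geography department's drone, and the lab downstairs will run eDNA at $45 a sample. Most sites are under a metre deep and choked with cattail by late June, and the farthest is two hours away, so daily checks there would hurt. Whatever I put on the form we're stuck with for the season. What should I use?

Use baited hoop nets as your main method, supplemented with small collapsible traps for the shallows. Both species come to sardines, and trapping lets you mark animals for the numbers you want. Check your mesh first, as small musk turtles can escape through openings much over 2.5 cm.

- Buy about 18 fine mesh collapsible traps, allowing roughly $1,000. Keep about $900 for eDNA and the rest for fuel, bait and marking gear.
- In weeks one to six, trap three neighbouring marshes a week, with ten traps each for four nights. Start with those that choke or dry earliest, and camp or lodge near the distant group, because traps need checking every 24 hours.
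- In weeks seven and eight, retrap the best three or four, setting along channels and remaining pools. Notch and photograph every target turtle from day one so the first visit counts towards mark-recapture. Expect wide intervals, and report minimum numbers if recaptures are few.
- Stake every trap and put a float inside to guarantee air space. Refresh the bait daily in perforated containers, and pull traps from shallows that are overheating.

Success with painteds and snappers may or may not carry over to your targets. Check each target's catch rate by trap type in the marshes that prove occupied, and use that to judge how easily 40 trap nights could miss it elsewhere.

Use eDNA as a second opinion where trapping misses either target. Twenty samples would give three each at six marshes plus two blanks. Filter water from every marsh before your gear goes in and freeze the filters, then choose which to run. Ask the lab before Friday whether it has validated assays for both species and whether $45 covers both. If it lacks the assays, spend that money on traps. Turtle eDNA can miss occupied sites, so report negatives as not detected.

Borrow the scope for basking Blanding's on sunny May mornings, but skip the drone, which will miss musk turtles and see little in cattail.

On the form, list both trap types, hand and dip net capture, marking, visual surveys, water sampling and bycatch release at all 18 marshes, with generous trap and animal limits.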